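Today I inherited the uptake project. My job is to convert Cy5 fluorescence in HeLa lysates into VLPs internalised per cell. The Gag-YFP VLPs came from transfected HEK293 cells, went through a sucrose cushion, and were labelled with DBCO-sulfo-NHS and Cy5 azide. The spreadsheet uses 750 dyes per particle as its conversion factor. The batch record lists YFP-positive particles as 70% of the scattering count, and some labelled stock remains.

Thirty percent of these particles have no YFP, so they are presumably extracellular vesicles (EVs). The spreadsheet treats them as equally reactive with VLPs, but coming from the same cells does not ensure that. EVs can take almost all the dye, leaving only around one VLP in twenty detectably labelled. I could be measuring EV uptake. The evidence covers one production system, so I need to test our stock.

1. I will repeat fluorescence and scattering tracking to confirm f = 1 − VLPs/total, currently 0.30.
2. I will subtract a control lacking DBCO to establish the mean loading, M. If it stays at 750, EVs would need M/f = 2,500 dyes apiece to explain everything.
3. I will label EVs from mock-transfected cells to see whether their loading, E, reaches that level. This is the key comparison, so the reaction conditions and EV concentration must match the original mixture. Spare medium from an overgrown flask won't do, since culture history can nearly double dye uptake.
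4. I will compute dyes per VLP as (M − fE)/(1 − f) and propagate the replicate errors, remembering that I am assuming mock and co-produced EVs behave alike.
5. I will image the stock and tally YFP-only, Cy5-only and double-positive objects, separating peaks more than 200 nm apart. My labelled fraction is double positives over all YFP positives. I will compare intensities too, as confocal imaging could miss tens of dyes.
6. I will compare the Cy5-only share with 0.30. A match would suggest nearly all EVs are labelled, though I cannot see unlabelled ones.

If the balance and images both point to EVs, no revised conversion factor will turn these lysate readings into VLP numbers. I will report them as mainly EV-associated signal and propose repeating the uptake assay with a genetically encoded readout, starting with Gag-YFP itself.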